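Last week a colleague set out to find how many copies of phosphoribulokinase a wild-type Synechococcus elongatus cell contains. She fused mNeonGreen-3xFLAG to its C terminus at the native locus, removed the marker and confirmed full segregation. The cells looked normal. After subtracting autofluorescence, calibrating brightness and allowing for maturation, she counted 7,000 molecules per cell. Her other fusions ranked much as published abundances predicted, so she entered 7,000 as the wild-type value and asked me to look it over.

Her count describes the tagged strain. The better wild-type estimate is about 14,000.

In this organism, a protein carrying this C-terminal tag should be expected at roughly half its normal level, even when the edit is scarless and the protein is a Calvin cycle enzyme. Calibration and maturation corrections cannot recover molecules that the cell does not contain. Her ranking offers no reassurance either, since halving every value leaves the order unchanged.

She should divide by r, the ratio of tagged to wild-type abundance. With the default of 0.5, that gives 7,000 / 0.5 = 14,000. Simply widening the error bars around 7,000 would ignore the likely direction of the error.

The default rests on thin evidence, and her enzyme could have lost more, or nothing at all. For a firm number, she should grow about four cultures of each strain side by side and measure r by whole-cell mass spectrometry, using shared native peptides normalized to the bulk proteome. A western blot should also confirm that free fluorophore is not inflating her count.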